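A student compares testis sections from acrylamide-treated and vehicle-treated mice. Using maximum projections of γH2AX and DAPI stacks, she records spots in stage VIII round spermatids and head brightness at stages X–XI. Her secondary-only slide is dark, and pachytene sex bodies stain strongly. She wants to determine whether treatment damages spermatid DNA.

A spermatid's acrosome sits so close to its nucleus that a DAPI outline can capture fluorescence from both.

**Why might her scores mislead despite good controls?**

Anti-γH2AX may cross-react with acrosomes, so differences in staging or acrosome shape could mimic or hide damage. The evidence is slight, and some labs see no such signal in round spermatids. A secondary-only slide lacks the antibody in question, while sex bodies demonstrate only on-target binding.

**How should she check and respond?**

She should add an acrosome marker, such as peanut agglutinin, and examine each stage of normal testis in individual confocal planes and orthogonal views. At stages where γH2AX follows the marker, she should enlarge the acrosome mask by the measured blur and remove it from the nuclear mask. Other stages need no masking.

**Does the remaining signal prove that acrylamide caused breaks?**

It does not, because normal remodeling generates γH2AX at about steps 9–12. She must compare like steps and verify differences with a second antibody and TUNEL.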